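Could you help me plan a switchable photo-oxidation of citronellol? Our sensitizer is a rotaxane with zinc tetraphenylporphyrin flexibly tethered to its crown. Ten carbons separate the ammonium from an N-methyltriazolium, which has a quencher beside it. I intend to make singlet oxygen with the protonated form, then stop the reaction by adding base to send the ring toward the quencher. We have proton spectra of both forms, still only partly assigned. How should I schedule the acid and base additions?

Establish which state is active first, because your schedule may be backward. The protonated dication is probably folded, with the porphyrin already near the vacant triazolium and its quencher. Base can loosen that contact and increase singlet oxygen production. Ten carbons do not guarantee separation.

1. Verify shuttling from your spectra. On deprotonation, look for about +1.5 ppm at the triazolium C–H, +0.7 ppm at its adjacent CH₂, and −1.2 ppm at the ammonium's flanking methylenes.
2. Look for N–CH₃ roughly 0.6 ppm downfield of where it began. That fits a loss of porphyrin shielding, so don't keep adding base to drive it upfield.
3. Switch a porphyrin-free analogue, whose methyl should go upfield, to check that the porphyrin is responsible.
4. Measure singlet oxygen yields for both states in your reaction solvent at matched absorbance, with controls for the added reagents. Folding is supported mainly by calculations, and both states could remain quenched.

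If the deprotonated form proves more active, start with base and stop with just enough acid to reprotonate, since excess acid can remove the zinc.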